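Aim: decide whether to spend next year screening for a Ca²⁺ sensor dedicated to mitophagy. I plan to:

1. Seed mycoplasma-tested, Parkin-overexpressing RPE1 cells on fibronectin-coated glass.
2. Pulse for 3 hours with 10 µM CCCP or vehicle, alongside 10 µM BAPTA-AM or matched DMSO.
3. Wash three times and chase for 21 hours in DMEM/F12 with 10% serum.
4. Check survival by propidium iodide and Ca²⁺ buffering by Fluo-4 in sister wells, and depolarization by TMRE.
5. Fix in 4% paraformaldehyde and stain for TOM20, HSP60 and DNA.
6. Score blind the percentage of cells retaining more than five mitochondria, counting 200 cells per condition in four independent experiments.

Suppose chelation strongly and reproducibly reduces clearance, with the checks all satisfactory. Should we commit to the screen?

What concentration of chelator do the cells actually experience? One millilitre at 10 µM holds 10 nmol, while a hundred thousand cells occupy roughly 0.2 µL. Esterases trap BAPTA inside, so capturing just two percent gives roughly 1 mM. Washing removes the external ester and lets CCCP leave, but trapped BAPTA can persist into the chase. We are therefore testing a large, lingering intracellular load.

Some worries fall away. Propidium iodide addresses cell death, TMRE shows that depolarization occurred, and Fluo-4 confirms calcium buffering. Losing both TOM20 and HSP60 argues for real clearance, since proteasomal removal of outer membrane proteins would spare the matrix marker. The five-mitochondria threshold is coarse, but a strong effect should register.

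None of this shows that calcium buffering causes the block. At that load, BAPTA can bind zinc and iron, disturb microtubules and impair glycolysis independently of calcium. Glycolysis matters particularly here, because CCCP stops mitochondrial ATP production and the cellular pool turns over in roughly minutes. Across three hours, even a partial shortfall could stall ubiquitination and autophagosome formation while membranes still exclude propidium iodide. BAPTA alone could look harmless because respiration compensates, and matched DMSO reproduces none of this chemistry.

Even if calcium is responsible, we are measuring the end of a long pathway. Autophagosome formation and lysosomal fusion also use calcium, and clearing nearly every mitochondrion places a heavy demand on both. Slowing that shared machinery could give exactly our result without any dedicated sensor.

I would not commit the year on this result alone. First, repeat with a comparably loaded BAPTA analogue that binds calcium very weakly, which should spare clearance if calcium is the cause. Second, test whether the same BAPTA exposure blocks starvation-induced autophagic flux. We should screen only if the analogue is inactive and general autophagy is largely preserved. I am confident that the present design risks a misleading positive, though unsure which alternative explanation is likeliest.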